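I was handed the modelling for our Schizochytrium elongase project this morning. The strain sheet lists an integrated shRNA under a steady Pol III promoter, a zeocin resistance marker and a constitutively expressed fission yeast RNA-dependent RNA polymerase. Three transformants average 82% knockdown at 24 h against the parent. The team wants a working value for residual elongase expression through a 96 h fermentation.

My first question is whether I can use a day-one number for day four. In ordinary Schizochytrium I would not, because shRNA knockdown slips during the run even when the promoter's own transcript is flat. The suspected reason is the absence of an RNA-dependent RNA polymerase to amplify silencing. For such a strain I would provisionally take off about 20 points, roughly what adding the enzyme gives back.

This strain already expresses the fission yeast enzyme, though, and that addition stabilises silencing. The discount is meant for cells without it. Applying it here would mean subtracting the very benefit the strain was built to have, and I would probably undersell the design.

I will therefore go ahead with constant knockdown of 0.82. Residual expression is 1 − 0.82 = 0.18 of the parent level, and I will show the spread among the transformants alongside it. As with any model input, I will note when it was measured, so that the team can compare it with a harvest sample later.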